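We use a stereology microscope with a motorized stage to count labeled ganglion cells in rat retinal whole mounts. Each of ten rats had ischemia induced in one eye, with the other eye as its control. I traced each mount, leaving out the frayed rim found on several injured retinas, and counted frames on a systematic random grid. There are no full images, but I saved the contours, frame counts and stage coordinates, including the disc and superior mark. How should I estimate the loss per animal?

The frayed rims you left out were on injured eyes, so your grid sampled a more central territory in those eyes than in their partners. Stereology is unbiased only for the tissue inside the contour. Because the rim has few ganglion cells, omitting it raises mean frame density and hides loss, while lowering the fractionator total and exaggerating loss. Pairing the eyes cancels neither error. You need to compare frames from the same territory, and your coordinates allow that.

1. Convert the contours into pixel masks at a single scale, with relief cuts excluded.
2. Express every pixel and frame as a radius from the optic disc and an angle from superior. Mirror left eyes so that nasal and temporal sides match.
3. Close the cuts by dividing each mask into narrow rings, ordering the pixels by angle and deleting the cut gaps. Stack the rings as centered rows, moving frames with their pixels. Folds and holes keep their places as missing values.
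4. Overlay all twenty masks at the disc and take their intersection. If the superior marks prove unreliable, approximate it with the largest disc-centered radius that every mount preserves.
5. For each eye, select the frames centered in that territory. Divide their summed counts by their summed tissue area.
6. For each rat, calculate percent loss = 100 × (1 − injured density / fellow density). Report the mean and confidence interval across the ten rats.
7. Estimate omitted tissue as the union of the masks minus each mask, and compare injured with fellow eyes. Look at the slides too, since a small contour can also mean shrinkage.
8. Interpolate coarse density maps and subtract the mean fellow-eye map from each to look for recurring regional deficits.

Present the full-contour result as well. How much it will differ is hard to predict, so let that comparison tell you. Your conclusion will not extend to the rim.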